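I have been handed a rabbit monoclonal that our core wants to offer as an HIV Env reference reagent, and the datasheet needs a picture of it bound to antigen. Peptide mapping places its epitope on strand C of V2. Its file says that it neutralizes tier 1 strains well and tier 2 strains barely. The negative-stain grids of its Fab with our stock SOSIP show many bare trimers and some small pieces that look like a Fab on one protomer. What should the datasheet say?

I could write "disrupts trimers," but these grids do not establish that. The Fab may simply bind stray protomers because neighboring subunits hide its site in a closed trimer. In the occluded-open state, the protomers rotate outward yet stay assembled, with V1V2 still over V3, and such sites become reachable. The N156 glycan helps hold the apex shut, so removing it could give me plenty of intact complexes.

First I will ask for neutralization data with and without N156. A marked gain without it is my cue to proceed. A loss would suggest an ordinary closed-apex antibody, which this will not help.

Next I will reconstruct the small pieces and superimpose them on closed and occluded-open models, looking for clashes only in the closed one.

Then I will order an N156Q soluble trimer that keeps N160 and its other stabilizing changes. Some N156 mutants bind PGT145 poorly and form more non-native particles, so I must test binding before using that column. If it is weak and 2G12 binds, I will use 2G12. Size exclusion follows either way, and I need to see intact trimers by EM before adding Fab.

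I will start with 10 µg of trimer and 36 µg of Fab in 100 µL overnight at 22°C, then dilute, fix for five minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain. I will compare the map with both models and check that the protomer reconstruction fits with the same epitope and angle. The matched parent with Fab will test the glycan's role, and the mutant alone will check for spontaneous opening.

Support for this is thin and comes from macaque antibodies, so those controls matter for a rabbit Fab. If it fails, I will try another Env background and repeat the quality checks. The datasheet can wait until then.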